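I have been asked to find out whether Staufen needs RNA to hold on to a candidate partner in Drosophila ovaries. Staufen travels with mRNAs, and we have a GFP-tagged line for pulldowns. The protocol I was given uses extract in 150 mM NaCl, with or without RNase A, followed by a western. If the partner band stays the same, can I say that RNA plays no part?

I couldn't say so yet. Certain partners of overexpressed CERKL tolerate either RNase or high salt but lose binding with both together. Ovary complexes might differ, but an unchanged band leaves my question open.

I'll bring three pairs of aliquots to 150, 450 and 600 mM NaCl, give one of each 100 µg/mL RNase A and the other buffer, incubate alike, then pull down and compare partner per Staufen. A drop needing both treatments means RNA-dependent at high salt. If salt alone strips the partner, I'll try an intermediate concentration. I'm dissecting enough ovaries for six tubes.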